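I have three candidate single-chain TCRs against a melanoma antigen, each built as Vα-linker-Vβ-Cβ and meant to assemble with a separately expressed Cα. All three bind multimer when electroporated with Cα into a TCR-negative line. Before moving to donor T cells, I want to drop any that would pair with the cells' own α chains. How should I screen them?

Most people would add an α chain and reject whatever reaches the surface. But nearly any lone α rescues these constructs, because it has no other partner. Reject only for mispairing that survives competition from a nonparental full-length β and the intended Cα.

To see it, silence each construct with a CDR3α point mutation, checking that with Cα it still reaches the surface but loses multimer binding. Add its intact parental α, then both competitors. Restored binding means that the α has replaced the construct's Vα. Favor candidates in which competition brings that binding near background.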